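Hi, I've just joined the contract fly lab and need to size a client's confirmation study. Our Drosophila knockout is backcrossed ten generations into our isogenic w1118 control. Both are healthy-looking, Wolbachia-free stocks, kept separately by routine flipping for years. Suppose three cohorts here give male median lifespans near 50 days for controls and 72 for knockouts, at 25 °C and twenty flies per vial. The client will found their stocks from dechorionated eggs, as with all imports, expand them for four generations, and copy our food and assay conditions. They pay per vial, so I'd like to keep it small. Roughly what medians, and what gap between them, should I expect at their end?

A 22-day gap across three cohorts is too large for me to blame on sampling. Ten backcrosses remove most background differences, and any linked variants or later mutations will travel with the flies, so those shouldn't stop the client reproducing it. Food, temperature and density will match too.

What won't necessarily travel is whatever lives in the stocks. Years of separate flipping give each its own gut bacteria and persistent viruses, and my three cohorts would all inherit that same history. Being Wolbachia-free says nothing about these, and infections such as Nora virus or Drosophila A virus can shorten life in healthy-looking flies. Dechorionation removes much of what passes on through faeces and egg surfaces. Four generations should erase the stress of bleaching, but won't restore the original infections.

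So I need to ask which stock looks unusual. Fifty days is possible for w1118 males at 25 °C, but clean ones can reach the sixties or seventies. That makes 72 plausible for an ordinary healthy fly, whereas a true 44% extension from one knockout would be exceptional. An infected control seems the more economical explanation. Even if both stocks share an infection and the knockout merely tolerates it better, cleaning would raise the controls and narrow the gap.

I haven't shown that either stock is infected, but a small study sized for 22 days risks being uninformative about whatever remains.

I'd expect roughly 68 days for controls and 72 for knockouts, a gap of about four days that could well be zero. I put the odds at about two to one that most of the gap disappears. Size for a five-day difference, roughly ten vials of twenty males per genotype, and tell the client the original effect may not survive dechorionation.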